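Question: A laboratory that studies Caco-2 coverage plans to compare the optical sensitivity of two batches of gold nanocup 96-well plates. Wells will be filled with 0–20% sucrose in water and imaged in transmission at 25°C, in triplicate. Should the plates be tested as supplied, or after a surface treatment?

Model answer: These sensors respond only close to the gold, which matters whenever a sample must adhere in order to be seen. Poorly attached or scarce cells can read weakly. That is why Caco-2 runs can benefit from 100 µg/mL polyethyleneimine and 20,000 cells per well, although results differ between labs and need checking in cell work.

This sample, however, is a solution. Dissolved sucrose fills the sensing zone without attaching to anything, so there is no adhesion to improve.

Test the plates as supplied. Record a water baseline, image the standards, and plot intensity change against refractive index. Then compare the batches' slopes in the most responsive colour channel.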